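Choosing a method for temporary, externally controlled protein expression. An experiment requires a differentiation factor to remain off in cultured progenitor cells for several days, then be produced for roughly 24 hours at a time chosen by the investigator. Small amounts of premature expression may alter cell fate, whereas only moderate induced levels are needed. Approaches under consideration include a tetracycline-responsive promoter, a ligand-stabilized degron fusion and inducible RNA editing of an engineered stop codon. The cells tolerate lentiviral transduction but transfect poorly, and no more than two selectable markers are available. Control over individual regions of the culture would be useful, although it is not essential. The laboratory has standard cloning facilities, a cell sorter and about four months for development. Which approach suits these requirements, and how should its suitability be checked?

I would combine the first two options, using a Tet-On 3G promoter to drive the factor fused to a ligand-stabilized degron. Either alone can leak enough to matter, whereas together they suppress both transcription and protein accumulation. The cost is lower peak expression, which is acceptable here.

Use two lentiviruses, one carrying the transactivator and the other the inducible fusion, each with a constitutively expressed marker. The E. coli DHFR degron, stabilized by trimethoprim, is an inexpensive choice. Transduce at a multiplicity of about 0.3 or less, use tetracycline-free serum if serum is needed, and sort clones or narrowly gated pools. Start by titrating 10 to 1,000 ng/mL doxycycline and 0.1 to 10 µM trimethoprim.

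Allow about a month for cloning, another for making lines and the remainder for these checks:

- Confirm that the fusion still drives differentiation, testing the degron at each terminus.
- Culture uninduced cells for longer than the planned waiting period, and compare progenitor markers, sensitive target transcripts and differentiation potential with parental cells. This is the decisive test, because leak below western blot detection may still alter fate.
- Compare neither ligand, each alone and both, including ligand-treated parental cells.
- Measure protein during the 24-hour pulse and at 4, 8 and 24 hours after washout. Wash several times, since doxycycline lingers.
- Repeat induction after several passages to detect silencing, and freeze early stocks.

Build a Tet-only version in parallel. It is the better choice if the degron impairs function and its uninduced cells pass the fate test. A degron alone responds faster, but continuous synthesis makes leak more likely.

RNA editing is the weakest fit, since stop codon readthrough, background editing and off-target edits all need characterizing within four months. In split-Cas13 editors carrying an intact ADAR2 deaminase domain, induction controls only recruitment, so an overexpressed hyperactive variant can edit the stop codon without induction or even a guide. Leak may be lower at lentiviral expression levels, but you would need to measure it with a no-guide control and, if it is high, compare deaminase variants before redesigning guides.

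If regional control becomes essential, consider light-controlled transcription while retaining the degron. Otherwise, separate wells or culture chambers are much simpler.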